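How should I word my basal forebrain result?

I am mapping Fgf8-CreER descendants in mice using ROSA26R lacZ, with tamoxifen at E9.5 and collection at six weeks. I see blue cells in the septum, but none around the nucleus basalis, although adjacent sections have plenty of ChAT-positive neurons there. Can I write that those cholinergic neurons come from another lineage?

Your E9.5 pulse stands out. It marks cells roughly 12 to 48 hours later, and in this lineage it can label some structures far less than an E8.5 pulse does. Your blank could therefore contain unmarked descendants. Compare those days first, confirm early Cre activity and check the driver for a leftover neomycin cassette.

With suitable drivers, ROSA26R labels most adult forebrain neurons, though that does not guarantee coverage of cholinergic cells. It seems to miss some Fgf8 and Fgf17 descendants for unknown reasons. This is qualitative, and experience varies among labs, so test it yourself.

Set up a parallel cross to Tau-lox-STOP-lox-mGFP-IRES-nLacZ, which reports neurons but not progenitors. Keep tamoxifen and section levels identical, compare at E18.5, and follow to six weeks for ChAT co-staining. Tau-only label suggests that ROSA26R missed cells. Double-positive cells divided by all ChAT-positive cells gives the labeled share of that population. Verify surprises with no-tamoxifen animals and Cre in situs.

For now, write that you detected no contribution with this driver, pulse and reporter.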